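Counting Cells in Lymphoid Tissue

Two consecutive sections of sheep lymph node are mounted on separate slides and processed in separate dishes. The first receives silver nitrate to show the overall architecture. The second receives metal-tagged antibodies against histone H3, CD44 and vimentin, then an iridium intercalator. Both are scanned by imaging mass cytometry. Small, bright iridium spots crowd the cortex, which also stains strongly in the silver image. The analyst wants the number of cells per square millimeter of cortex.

A count that hastily excluded the bright spots as stain deposits would lose real lymphocytes and understate cortical density. Such deposits are a concern when silver nitrate is applied to a section already stained with iridium. The metals can then form shared flakes that imitate nuclei. Here each stain went onto its own slide in its own dish, so they never met. Small, crowded nuclei are expected in the cortex, and the ordinary counting procedure applies.

1. Overlay iridium and histone H3 from the second section. As in any run, confirm that the two nuclear signals follow each other.
2. Align the silver image to that section, using the capsule and large vessels as landmarks. Match regions, since consecutive sections do not contain exactly the same cells.
3. Draw the cortex on the silver image and transfer its boundary to the antibody-stained section. Adjust for any local distortion, and exclude folds and tears.
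4. Segment nuclei from the iridium channel, with size settings that admit small lymphocytes. Use the CD44 membrane signal, where present, to help separate touching cells.
5. Inspect several crowded and sparse fields. Correct settings that merge neighboring nuclei or split single ones, and then apply the final settings throughout.
6. Count the nuclei whose centers lie within the cortical boundary. Calculate the area by multiplying the number of included pixels by the area of one pixel in square millimeters.
7. Divide the count by that area. Report the section thickness too, because it affects how many nuclear profiles appear.

The regional agreement between the two images has a straightforward explanation. Silver stains whole cells and iridium marks their DNA, so both can be strong where cells are tightly packed. Neither slide needs restaining, and the silver image can serve as the anatomical guide it was meant to be.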